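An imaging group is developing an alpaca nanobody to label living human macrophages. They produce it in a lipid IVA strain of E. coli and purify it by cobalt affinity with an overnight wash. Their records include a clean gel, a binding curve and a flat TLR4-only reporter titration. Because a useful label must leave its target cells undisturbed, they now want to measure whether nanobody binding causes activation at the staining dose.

Begin with what enters the well. As a rough model, the observed signal is background plus the nanobody's effect plus the effect of accompanying bacterial material. Activation can be assigned to the nanobody only if the last term is negligible.

Lipid IVA does not trigger human TLR4, but the host still makes lipoproteins that stimulate TLR2. A flat TLR4 titration therefore leaves that term unknown, and long washing may not eliminate it. Polymyxin B resin can shrink it greatly, possibly because lipoproteins follow lipid IVA onto the beads. This gives the treatment:

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml, and reserve an untreated portion.
2. Take 200 µl of resin per milligram and wash it twice with endotoxin-free PBS.
3. After checking stability and recovery on a small scale, mix continuously for 8 hours at room temperature.
4. Remove the beads, sterile-filter, measure the protein again, and freeze aliquots.

The contaminant term also depends on dose and cell sensitivity. Lost protein can mimic cleanup, as can insensitive cells. CD14 probably amplifies this response, so detecting a synthetic lipopeptide does not prove that a line is sensitive enough. This gives the check:

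5. Titrate both portions at equal concentrations spanning the staining dose on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Use 50,000 cells in 100 µl, with buffer, ultrapure LPS and synthetic lipopeptide controls.
6. Read viable-cell fluorescence after 24 hours. If the staining dose exceeds background, use fresh resin or move to mammalian expression.
7. Verify any macrophage activation with mammalian-made nanobody or against an identically processed empty-vector preparation.

The mechanism is unproven and the conditions have little testing behind them. Expect reduced activity rather than complete removal, and let the titration decide whether this batch is usable.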